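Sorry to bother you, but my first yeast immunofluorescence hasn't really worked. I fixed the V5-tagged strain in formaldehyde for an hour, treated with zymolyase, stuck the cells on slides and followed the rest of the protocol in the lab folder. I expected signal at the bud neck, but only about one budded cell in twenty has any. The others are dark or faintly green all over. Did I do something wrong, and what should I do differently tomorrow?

You probably did nothing wrong, as yeast staining usually needs tuning for each protein. My best bet is incomplete wall digestion, which lets antibody into only a few cells. Those few bud necks are encouraging, because they suggest that the tag and antibodies work.

These are the possibilities, likeliest first:

- The walls are still intact. Check digestion by phase contrast every 10 minutes. Bright, refractile cells need longer, dull gray ones are ready, and pale ghosts have gone too far. A reasonable start is 100 µg/ml zymolyase 100T at 30°C in 1.2 M sorbitol, 0.1 M potassium phosphate, pH 7.5, with 0.2% fresh beta-mercaptoethanol. Check the bottle, since 20T is five times weaker.
- Fixation was too long for this protein. An hour is standard, but it can hide the tag and slow digestion, so try shorter times.
- The protein visits the neck only briefly. If your positive cells all have similar bud sizes and nuclear positions, one in twenty could be correct. Check today's slide for this first.

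Tomorrow, I'd do one small comparison:

- Grow the tagged strain and its untagged parent to an OD600 of about 0.5, starting the cultures tonight.
- Fix portions in 3.7% formaldehyde for 15, 30 and 60 minutes.
- Digest each until roughly 80% of cells are gray, then wash gently in sorbitol buffer, spinning at about 500 g without vortexing.
- Keep the remaining steps the same, include DAPI, and use a humid box so that the wells stay wet during antibody incubations.

Image everything at the same exposure. If the untagged cells are equally green, that haze is background, and longer washes or more dilute antibody may help. If well-digested cells stay dark, try the primary overnight at 4°C and confirm expression with a V5 western blot.

If you can borrow some anti-tubulin, add one well per condition. Microtubules in nearly every cell mean your digestion worked, while patchy staining points back to the wall.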